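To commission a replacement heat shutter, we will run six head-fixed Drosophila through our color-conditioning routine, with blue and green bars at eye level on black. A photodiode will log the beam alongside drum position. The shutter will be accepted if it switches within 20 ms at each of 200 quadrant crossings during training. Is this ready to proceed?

The routine holds its cues at one retinal elevation, and placement can affect whether a plainly visible cue is remembered. On black, color memory is best around 20° above the eye's equator and can disappear at eye level, through an unknown mechanism. These six flies may well show little preference once the heat stops.

That could mislead you only if their memory entered the acceptance decision. Your criterion is the delay between two instrument signals, and the flies merely supply boundary crossings. A crossing tests the shutter equally well whether or not the animal remembers anything.

Proceed with the present panorama. Collect the 200 crossings, measure opening and closing delays from the photodiode trace, and accept the shutter if all fall within 20 ms.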